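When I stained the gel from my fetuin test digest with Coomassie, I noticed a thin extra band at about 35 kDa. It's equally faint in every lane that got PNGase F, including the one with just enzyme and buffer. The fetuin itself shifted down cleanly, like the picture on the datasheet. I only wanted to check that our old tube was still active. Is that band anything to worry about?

No, that band is the PNGase F itself, which runs at about 35 kDa. A normal digest contains enough to show faintly with Coomassie, and your lane with just enzyme and buffer confirms where it came from.

The clean fetuin shift means your old tube is still active, so go ahead and use it under the same conditions, with a no-enzyme control beside your samples. If a future target runs near 35 kDa on a stained gel, include the enzyme-only lane again so you can tell them apart.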